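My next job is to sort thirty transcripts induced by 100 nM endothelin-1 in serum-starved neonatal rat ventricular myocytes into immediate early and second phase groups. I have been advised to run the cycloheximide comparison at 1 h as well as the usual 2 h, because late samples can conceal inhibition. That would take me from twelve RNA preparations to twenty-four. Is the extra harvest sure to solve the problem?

It does reveal the inhibition I would otherwise miss. For a subset of transcripts in these cells, induction with cycloheximide is 20–80% lower at 1 h but looks normal at 2 h, and sampling both times shows that directly. What it won't tell me is why. Such a transcript might require new protein, or it might be an immediate early one slowed by the drug's side effects. That is why I will write "probable" beside it.

My layout is untreated, endothelin-1, cycloheximide and both together, at each time, from three independent cultures. The drug goes in at 20 μM with a 10 minute lead.

First I will mark as immediate early anything that the drug alone induces over twice as strongly as the stimulus. For the rest, that label requires under 20% inhibition throughout induction. A loss above 80% without a drug-only effect means second phase. I will make all twenty-four preparations and enter a 20–80% loss at 1 h as probable second phase, even when the 2 h values match.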